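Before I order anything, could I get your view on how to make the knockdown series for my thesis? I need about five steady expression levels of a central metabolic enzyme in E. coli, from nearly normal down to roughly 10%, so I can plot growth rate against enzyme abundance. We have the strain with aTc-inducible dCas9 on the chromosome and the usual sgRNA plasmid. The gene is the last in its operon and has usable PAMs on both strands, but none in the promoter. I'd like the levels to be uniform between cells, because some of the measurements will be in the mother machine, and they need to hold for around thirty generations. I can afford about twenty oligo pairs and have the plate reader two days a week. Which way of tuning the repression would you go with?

I'd keep dCas9 fully induced and tune repression with guide mismatches. With the target saturated, expression depends on how often polymerase gets past, which is much more uniform between cells than partial aTc induction.

1. Choose two sites early in the coding sequence, with guides that pair with the non-template strand.
2. Make eight 20-nucleotide guides per site, mismatching from the 5′ end to leave 20, 17, 14, 13, 12, 11, 10 and 9 matched bases. Add a non-targeting control and save three oligo pairs for gaps.
3. Start around 100 ng/mL aTc, and use the lowest dose comfortably on the repression plateau that leaves control growth normal. Keep it in the feed, protected from light.
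4. Preinduce for about ten generations, screen growth in triplicate, and pick five guides after measuring protein by quantitative western or a functional fluorescent fusion. Growth may barely change until the enzyme falls substantially.
5. Recheck levels at generation thirty, using fresh transformants each run because escape mutants overtake slow cultures.

Check the upstream genes by RT-qPCR too, since their transcripts can also drop. If the mildest guides still repress too much, target the template strand, which blocks weakly. If upstream effects or feedback spoil the series, delete the native gene and express it elsewhere on the chromosome from graded constitutive promoters.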